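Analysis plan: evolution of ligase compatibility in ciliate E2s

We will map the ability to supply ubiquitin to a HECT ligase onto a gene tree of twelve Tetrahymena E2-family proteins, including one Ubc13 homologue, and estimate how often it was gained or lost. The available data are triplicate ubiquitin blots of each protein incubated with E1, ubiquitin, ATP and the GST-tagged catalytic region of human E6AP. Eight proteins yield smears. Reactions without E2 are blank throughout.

Scoring principle. No protein will be coded as a donor from the existing blots. They establish a requirement for the preparation, which could reflect either its chemistry or its mere presence. A truncated HECT ligase can generate conjugates with an E2 incapable of holding ubiquitin, and one such miscoding could create or conceal an evolutionary loss. Support for this behaviour is limited and its mechanism is unknown, so we will check it directly for E6AP.

Charging. Each protein (2.5 µM) will receive E1 (300 nM), ubiquitin (20 µM) and ATP (5 mM) in magnesium-containing buffer for at most ten minutes at room temperature, with no ligase or partner. A positive result is a species about 8.5 kDa heavier that is present only in the unreduced sample.

Cysteine dependence. We will substitute alanine for each catalytic cysteine, because serine can still be loaded. Mutants will be purified identically and checked for folding and absence of charging. Each will run beside its parent at equal concentration, with reactions lacking E1, E2, ligase or ATP, and reduced samples will be blotted for ubiquitin. Mutants take priority over additional omissions. Where a compatible RING ligase exists, both forms will also be tested with it as an independent check of E2 chemistry.

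Apparent negatives. Ligase reactions for the Ubc13 homologue will be run with and without its variant partner, whose effect cannot be assumed. We will examine blots for single ubiquitin additions and unanchored chains, down to di-ubiquitin at about 17 kDa, before assigning a negative.

Coding and reconstruction. A donor must show both a thioester and cysteine-dependent products. Proteins whose mutants also yield smears will be retested with shorter reactions, less enzyme or full-length E6AP, or by E1-free discharge of purified, charged E2. Cases still ambiguous, and those supported by omissions alone, will be coded as unknown. We will reconstruct gains and losses from these codes and report whether alternative assignments of the unknowns change the conclusion.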